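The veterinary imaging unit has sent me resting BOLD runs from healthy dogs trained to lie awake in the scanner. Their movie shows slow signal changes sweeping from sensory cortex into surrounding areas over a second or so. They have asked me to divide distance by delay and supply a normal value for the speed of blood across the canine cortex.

That quotient could describe nothing that moves. Cortical lags most likely owe more to how quickly local vessels respond than to when blood arrives. A simultaneous trigger can create the sweep, and regressing out the global signal should leave similar delays within networks.

The human evidence is mixed, and dogs need their own check. I will request wide-field checkerboard runs, map lags against the activated region's mean, and correlate them with resting lags in the same voxels. If they agree, the sweep needs no travel, and I will report probable response timing.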